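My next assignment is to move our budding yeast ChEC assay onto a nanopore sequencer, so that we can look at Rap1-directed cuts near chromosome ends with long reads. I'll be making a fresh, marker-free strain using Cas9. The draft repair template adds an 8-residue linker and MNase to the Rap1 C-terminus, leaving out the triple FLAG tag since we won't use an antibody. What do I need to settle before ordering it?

The template needs changing. FLAG looks dispensable, but it supplies much of the standard 33-residue linker. Rap1 cuts strongly with that linker, whereas experience at the bench says I should expect no detectable cleavage with 8 residues. Cutting happens in the permeabilised cells, so neither Cas9 tagging nor a different sequencer gets me around this. I could spend flow cells on DNA that my fusion had barely touched.

I'll copy the full pGZ108 linker into the template, followed by MNase residues 83–231, and sequence the edited locus. Beside it I'll run a strain expressing free nuclear MNase at least as highly as Rap1, over a short calcium time course.

If we later want the compact template for an untried factor, it has to pass a gel first. That means verified short-linker, long-linker and free MNase strains, sampled before and 2.5 minutes after calcium, with the short fusion accepted only if it smears more than the free enzyme.

For Rap1, I'm ordering the 33-residue template with FLAG restored.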